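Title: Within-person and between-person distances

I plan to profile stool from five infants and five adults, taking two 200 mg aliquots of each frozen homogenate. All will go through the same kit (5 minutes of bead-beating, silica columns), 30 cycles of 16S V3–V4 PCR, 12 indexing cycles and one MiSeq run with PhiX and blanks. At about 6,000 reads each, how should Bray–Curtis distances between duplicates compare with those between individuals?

Duplicates from one homogenate differ mainly through subsampling, PCR and counting noise, and 6,000 reads adequately captures the abundant taxa that dominate Bray–Curtis. The kit may under-lyse some tough-walled bacteria, but every aliquot gets the same bead-beating, so duplicates share that bias. It could shift the proportions somewhat, but it would not make people carrying different taxa look alike.

Duplicates should therefore be much closer than individuals. As rough estimates, expect 0.05–0.15 between duplicates and 0.5–0.9 between people at sequence-variant level, with infant–adult pairs often higher still. Each aliquot's nearest neighbour should be its own duplicate.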